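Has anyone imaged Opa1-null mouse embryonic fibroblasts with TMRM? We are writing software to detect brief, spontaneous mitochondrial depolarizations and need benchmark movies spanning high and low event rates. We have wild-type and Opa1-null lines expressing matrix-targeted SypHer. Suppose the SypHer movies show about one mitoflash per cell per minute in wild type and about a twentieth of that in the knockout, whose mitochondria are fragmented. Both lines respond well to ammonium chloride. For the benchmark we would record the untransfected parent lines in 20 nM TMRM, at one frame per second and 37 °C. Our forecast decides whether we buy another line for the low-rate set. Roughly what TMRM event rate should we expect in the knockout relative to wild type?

The twentyfold difference comes from SypHer, which reports matrix pH, whereas your benchmark will report membrane potential. In a typical mitoflash, the potential drops, the respiratory chain responds by pumping protons faster, and the matrix briefly becomes more alkaline. Fewer flashes could therefore mean fewer depolarizations, or just as many depolarizations with a weaker pH response.

The ammonium chloride result makes a failed sensor unlikely, but it cannot separate those explanations. It changes pH chemically, without requiring the respiratory chain to do anything.

So which step should losing Opa1 affect? Opa1 maintains cristae and supports respiratory chain organization, giving a direct reason for a weaker burst of proton pumping. These mitochondria can still hold a potential, with help from reversed ATP synthase if necessary, and can still lose it when a brief leak opens. For depolarizations themselves to fall twentyfold, nearly all would have to depend on Opa1 or on fusion. That is conceivable, but transient channel openings do not obviously require either. I think the pH response is the likelier casualty, though results differ between labs on whether depolarizations continue normally when flashes are lost.

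Fragmentation also changes what gets counted. A connected network depolarizes together as one large event, whereas fragments flicker individually, making events smaller but providing more independent units. That could shift the count either way, but gives little reason to expect near silence. One frame per second should catch events lasting several seconds, and 20 nM TMRM should be nonquenching, so neither worries me much. Illumination can provoke flickers, though, so exposure matters.

My forecast is a knockout TMRM rate roughly equal to wild type, probably within twofold to threefold, and on the order of one event per cell per minute. Plan on buying another line for the low-rate set. Before placing the order, record both parent lines in one session at matched, low illumination and count events by eye. This is an inference from mechanism, and I am fairly confident the twentyfold gap will not carry over, though less sure of the exact ratio.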